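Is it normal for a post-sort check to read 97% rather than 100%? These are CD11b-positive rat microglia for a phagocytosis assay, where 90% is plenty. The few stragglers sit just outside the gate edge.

Yes, 97% is normal and a good result, comfortably above what your assay needs. Go ahead without re-sorting, which would only cost you cells and stress the rest.

A cell never gives exactly the same reading twice, so some that were just inside the gate will land just outside on the second pass. Slight bleaching or antibody loss adds to this. Your stragglers are therefore most likely microglia too, whereas real contaminants would usually sit well away, with the negative population.

Save the plot for your records, get the cells into warm medium, and let them recover before adding your particles.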